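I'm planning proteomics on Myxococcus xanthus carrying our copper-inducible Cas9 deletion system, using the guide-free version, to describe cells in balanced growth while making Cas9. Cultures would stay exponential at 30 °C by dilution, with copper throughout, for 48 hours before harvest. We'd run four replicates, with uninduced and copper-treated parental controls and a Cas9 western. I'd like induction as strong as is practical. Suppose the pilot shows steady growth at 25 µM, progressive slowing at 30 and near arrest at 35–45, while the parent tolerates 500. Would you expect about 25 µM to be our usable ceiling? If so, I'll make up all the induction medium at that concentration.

Steady growth at 25 µM, slowing at 30 and near arrest by 35 make a steep but coherent dose response. Could something other than tolerable Cas9 production give me that healthy culture at 25? The cells might be making very little protein, but a construct-dependent effect only 5 µM higher suggests the promoter is already responding, and the planned western will show whether Cas9 is present at harvest. Non-expressing mutants could also grow well. However, 48 hours is only around ten to twelve doublings, and takeover by rare escapers would require strong inhibition of everything else. I would see slowing followed by recovery, which is different from steady growth.

Looking at the failing cultures, I wonder whether anything could make the ceiling seem falsely low. Ordinary copper poisoning fits poorly when the parent tolerates more than ten times the arresting dose. Guide-directed cutting is excluded because there is no guide, though abundant Cas9 can still burden cells or bind DNA nonspecifically. The construct might somehow sensitise cells to copper, so I cannot assign the mechanism with certainty, but that would leave the practical limit for this strain exactly where it is.

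Might 30 be usable anyway? A slower but constant rate could count as balanced growth. Progressive slowing cannot, because the cells' state is still changing, and their proteome would depend on when I harvested. Nutrient exhaustion is no explanation in cultures kept dilute. Searching between 25 and 30 might gain a little induction, but it would spend time moving closer to a threshold where small preparation differences could spoil a replicate. The uninduced and copper-treated parental controls already cover the main background effects on the proteome.

So yes, if the pilot behaves that way under the intended dilution regime, I would take about 25 µM as the usable ceiling in this medium and make up the induction medium at that concentration.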